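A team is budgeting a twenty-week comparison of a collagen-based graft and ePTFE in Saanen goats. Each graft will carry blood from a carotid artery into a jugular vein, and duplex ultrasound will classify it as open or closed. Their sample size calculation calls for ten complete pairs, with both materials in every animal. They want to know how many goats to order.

Start with what produces a complete pair: a goat must reach week twenty with both jugulars grafted. Either material can induce venous stenosis within about four weeks. One graft leaves a healthy jugular draining the head, whereas two leave none in reserve. If collaterals cannot compensate, brain edema follows and both observations end together.

Let p be the fraction lost. Enrolling N goats yields N(1 − p) pairs, so n pairs require N = n/(1 − p). Provisionally setting p to one third gives fifteen goats for ten pairs. Because stenosis drives these losses, survivors overstate patency, and the denominator must include every implant.

Extra enrollment, however, protects no animal. The better solution is to remove the shared dependence: assign one graft per goat, randomize material and side, preserve the other jugular, and recalculate for unpaired groups. It also follows that both veins need weekly imaging, with prompt veterinary assessment of bilateral narrowing regardless of flow.

This argument rests on sparse evidence that varies between laboratories. Check p in a small cohort followed past four weeks before committing to pairs.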